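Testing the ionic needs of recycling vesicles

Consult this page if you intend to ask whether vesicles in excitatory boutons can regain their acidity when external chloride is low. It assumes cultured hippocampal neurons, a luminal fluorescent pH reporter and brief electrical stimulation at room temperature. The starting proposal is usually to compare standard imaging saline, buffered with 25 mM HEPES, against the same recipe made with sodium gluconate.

1. Add gluconate in 5 mM HEPES, a matching chloride control, and methanesulfonate in 25 mM. Gluconate in standard buffer leaves a plateau that either change removes. Chloride controls lack it, so matching HEPES alone misleads.

2. Replace all the NaCl, hold pH at 7.3 and switch just before recording, so that exposures are comparable. Avoid iodide, which has no effect on reacidification.

3. Fit final levels in glutamatergic boutons, normalised to the end of stimulation. Inhibitory boutons are unaffected and would mask differences.

4. Quench surface fluorescence straight after stimulation with pH 5.25 saline (45 mM MES replacing HEPES), including an unstimulated control. The remaining decay isolates acidification, whose time constant is normally about 5 seconds.

5. Check retrieval and free calcium if every substitution leaves a plateau, because unretrieved reporter also glows.

6. Report only what both added substitutions share. "Chloride is required for full acidification" is wrong, and "chloride efflux drives glutamate loading" turns the likeliest explanation into a finding. Given the expected pattern, write: "Low chloride slows acidification without preventing its completion."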